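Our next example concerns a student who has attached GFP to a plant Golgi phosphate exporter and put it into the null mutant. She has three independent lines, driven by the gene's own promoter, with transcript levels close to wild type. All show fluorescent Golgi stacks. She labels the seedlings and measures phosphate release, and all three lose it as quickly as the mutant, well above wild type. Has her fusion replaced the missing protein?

It has not. You would hesitate over that verdict if she had strongly overexpressed it, because surplus active transporter can also raise efflux, probably by reaching the plasma membrane. But her promoter is native and her transcript levels are normal, so the ordinary reading holds.

She should divide medium counts by medium plus tissue counts, compare each line with both controls, and report failure to complement. Agreement among independent lines makes an insertion effect unlikely. Her next move is to reposition the tag, with an untagged construct as a control.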